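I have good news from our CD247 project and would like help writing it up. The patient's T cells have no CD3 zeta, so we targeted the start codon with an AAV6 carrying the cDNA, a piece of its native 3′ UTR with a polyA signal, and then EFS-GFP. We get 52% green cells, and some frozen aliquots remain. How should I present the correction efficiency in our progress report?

For now, call it 52% reporter-positive, because the corrected fraction could be close to zero. EFS makes GFP whether or not your cDNA is transcribed, and it may shut down the native promoter just upstream. Neither a polyA nor a native UTR fragment ensures protection. The evidence is slim and the outcome varies by locus, so your own cells must settle it.

Thaw an aliquot, let it recover, and stain intracellular CD3 zeta beside healthy, unedited and donor-only cells. Subtract the unedited background and report that percentage, with intensity relative to healthy cells. Divide it by the GFP percentage in the same sample. Only a ratio near one justifies using GFP as your measure.

If the ratio is low, check junctions with one primer outside the homology arm. Should correct insertion prove common, change the donor rather than sorting. Use cDNA lacking its stop codon, P2A, GFP, WPRE and polyA between roughly 850 bp arms, leaving out EFS. Repeat the stain, then confirm receptor signaling in both bulk and green cells.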